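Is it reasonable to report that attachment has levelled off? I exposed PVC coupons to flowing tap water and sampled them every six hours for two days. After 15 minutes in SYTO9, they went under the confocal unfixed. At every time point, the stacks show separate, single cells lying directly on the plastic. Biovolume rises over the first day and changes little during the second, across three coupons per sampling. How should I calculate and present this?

Yes, provided your uncertainty is small enough to exclude an increase you would care about.

A flat biovolume curve can mislead once cells are packed into large clusters, because stain may label the exterior and leave the growing interior uncounted. Your cells are separate and lie directly on the plastic throughout the series. Each is exposed to the dye solution, so there is no cluster interior to miss, and ordinary voxel counting is appropriate.

Use consistent acquisition settings and one thresholding rule, with a stained sterile coupon to establish background. For each stack, multiply the number of foreground voxels by the voxel volume and divide by the imaged area, giving µm³ per µm². Average the fields within each coupon, and treat the coupons as your replicates.

Plot all three coupon values at each time, then estimate the slope over the second day with a confidence interval. If that interval is narrow and near zero, report that net attachment levelled off within the two days you observed.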